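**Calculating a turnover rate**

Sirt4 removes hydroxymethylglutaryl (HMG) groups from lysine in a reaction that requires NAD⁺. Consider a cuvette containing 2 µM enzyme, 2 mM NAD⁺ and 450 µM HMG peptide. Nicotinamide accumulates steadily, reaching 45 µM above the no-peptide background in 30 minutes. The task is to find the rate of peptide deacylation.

Good substrates can still waste cofactor. HMG peptide stimulates Sirt4 to hydrolyze NAD⁺ without removing the modification, and a background measured without peptide cannot capture this. Multiply the nicotinamide rate by f, the ratio of deacylated peptide to blank-corrected nicotinamide, determined in a matched reaction using HPLC with standards.

Acetyl peptide gives f near 1, whereas HMG peptide gives roughly 0.4. The apparent 1.5 µM per minute thus becomes about 0.6, a 2.5-fold difference. Because 0.4 is only weakly established, treat this answer as provisional until you have measured f.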